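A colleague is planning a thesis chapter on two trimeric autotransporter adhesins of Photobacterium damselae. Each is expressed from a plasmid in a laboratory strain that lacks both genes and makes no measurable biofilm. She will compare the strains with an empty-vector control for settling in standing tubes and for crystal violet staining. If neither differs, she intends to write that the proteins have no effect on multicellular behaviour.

Her plan needs a third measurement. In one such P. damselae strain at least, either adhesin slows the dispersal of a centrifuged pellet while both of her assays show nothing.

She should dilute late-exponential cultures, control included, to OD600 0.5 in growth medium and spin 5 mL in 15 mL tubes (3,220 g, 5 minutes, 4 °C). Leaving the pellets intact under their supernatant, she should roll the tubes at 33 rpm at room temperature and read supernatant OD600 in triplicate at 0, 30, 45, 60, 90 and 120 minutes. Full resuspension afterwards should give matching totals. Otherwise, she must sort out growth, lysis or clumps first. Areas under the curves from three or more independent experiments can be compared by one-way ANOVA with Tukey's test.

A consistently slower rise belongs in the chapter as increased resistance to dispersal, since the assay cannot establish that cells bind each other more tightly. My recommendation is to hold the concluding paragraph until she has rolled the pellets.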